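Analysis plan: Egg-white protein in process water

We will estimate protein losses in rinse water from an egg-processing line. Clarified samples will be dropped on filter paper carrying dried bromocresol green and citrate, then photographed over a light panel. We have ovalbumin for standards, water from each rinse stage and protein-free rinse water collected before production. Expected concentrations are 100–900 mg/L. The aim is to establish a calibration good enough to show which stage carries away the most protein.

Most analysts would first borrow the solution recipe, at about pH 4, and check that the blank stays yellow. On paper, that choice can make the albumin response two to three times weaker than at pH 5. The explanation is uncertain, although the rewetted spot need not share the stock buffer's pH. We will therefore start higher and select by measured performance.

1. We will dry 2.5 mM bromocresol green in 10 mM citrate at pH 5 on the paper, and make matching papers at pH 4 and 6.

2. In one session, we will apply ovalbumin in saline at 0, 100, 250, 500, 750 and 1000 mg/L to each formulation in triplicate. Drop volume, lighting and camera settings will be fixed, and the red channel will be read at 15 minutes.

3. We will regress red value on concentration and inspect residuals to establish the linear range. The detection limit will be 3.3 × SD(intercept)/|slope|.

4. We will choose the steepest calibration with adequate range and detection limit. Blank colour alone will exclude nothing. Although pH 6 may be steeper, it may be straight over too short an interval.

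5. At the selected pH, we will compare 10, 25 and 50 mM citrate. Stronger buffer can lower the slope and, near 100 mM, cause curvature. Any large change will prompt a repeat of the pH comparison.

6. We will compare saline standards with standards in protein-free rinse water, since buffered samples can override the paper and read high. If they differ, we will try more buffer or a lower pH and recalibrate.

7. We will confirm recovery in spiked samples from every stage, then report concentrations as ovalbumin equivalents and multiply by rinse volumes to estimate losses.

The starting conditions rest on limited evidence with bovine albumin. Ovalbumin may respond differently, so our own calibrations will decide whether the assay is suitable.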